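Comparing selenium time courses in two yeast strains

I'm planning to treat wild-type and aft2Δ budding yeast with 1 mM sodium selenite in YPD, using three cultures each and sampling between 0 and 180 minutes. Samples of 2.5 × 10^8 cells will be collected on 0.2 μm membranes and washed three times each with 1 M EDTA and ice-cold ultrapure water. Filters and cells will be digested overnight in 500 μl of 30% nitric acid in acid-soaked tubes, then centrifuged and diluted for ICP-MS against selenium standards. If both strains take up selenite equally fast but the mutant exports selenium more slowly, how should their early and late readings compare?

During its first minutes in selenite, a cell has little selenium to export, so its content mainly reflects influx. As selenium accumulates, glutathione reduces it, some becomes organic, protein-bound or elemental selenium, and some leaves. Export therefore matters increasingly with time.

Over the following hours, the cell experiences oxidative stress and probably grows more slowly. A mutant retaining more selenium may suffer more, and could leak if its membrane fails. Erasing the difference would require substantial lysis, however, whereas slower division would tend to increase selenium per cell. Counting cells at each harvest and checking membrane integrity at 180 minutes would address this.

On the filter, the cell loses its selenite supply, shrinks in concentrated EDTA and swells again in cold water. The stated 1 M is worth checking, since ordinary disodium EDTA stocks are only 0.5 M. Some small solutes may escape, but the wall resists bursting, cold slows transport, and bound or elemental selenium stays largely in place. Washes lasting a minute or two are unlikely to erase a difference accumulated over hours, provided they are equally brief for both strains.

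In the acid, metabolism ends. Elemental selenium could escape measurement if it remains undissolved and is spun out, but this would have to remove most of the mutant's excess to hide the effect. A hot, capped digestion makes that unlikely, and any red residue would signal incomplete recovery.

The early readings should therefore be nearly identical, with the same initial slope, and the later readings should be higher in aft2Δ. Wild-type accumulation should bend downward from that initial slope sooner, while the mutant continues towards a higher level, although neither must plateau by 180 minutes. Samples within roughly the first 5–15 minutes will best capture the shared uptake phase, and a chase in selenium-free medium would test slower export directly.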